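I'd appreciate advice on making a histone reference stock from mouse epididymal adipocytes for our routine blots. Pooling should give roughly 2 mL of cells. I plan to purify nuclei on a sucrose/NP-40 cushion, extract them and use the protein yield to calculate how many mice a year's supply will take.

That calculation could overestimate the animals needed. With human abdominal subcutaneous adipocytes, skipping nuclear isolation for direct acid extraction gives two- to threefold the protein, mostly histone by staining. Your species, depot and smaller volume call for checking.

Homogenize one pool in 0.33 M sulfuric acid, then spin off the oil. Mix all remaining material for two hours at 4°C, ultracentrifuge, and collect the soluble protein with 25% trichloroacetic acid. Immunoblot equal cell equivalents of cells and extract for H3 and H2B. Hold the mouse order until you know that recovery.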